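MG132 can lower a transgene's mRNA and protein despite a constitutive promoter

When you use MG132 to test whether the proteasome degrades a plasmid-expressed protein, it is natural to expect a constitutive promoter to hold synthesis steady while the protein accumulates. In chicken LMH hepatoma cells stably expressing serum amyloid A (SAA) from the CMV promoter of pcDNA3.1, 50 µM MG132 for 24 hours does the opposite. Both wild-type and R90S mutant SAA mRNA fall, even though the construct lacks the native SAA promoter. The mutant protein drops severalfold in the lysate and more than tenfold in the medium, and the wild-type protein becomes too scarce to quantify reliably.

The protein falls at least partly because there is less mRNA to translate. Why the mRNA falls isn't established. MG132 may disturb general transcription, trigger mRNA decay or suppress the CMV promoter, although toxicity from a full day at this high dose could also explain the loss.

The drop does not affect all transcripts alike. Endogenous NF-κB mRNA, measured relative to GAPDH, holds steady in the same cells, so a stable endogenous transcript cannot vouch for your transgene. Whether the loss extends to other transgenes, promoters, cell types, inhibitors, milder treatments or transient transfection isn't established, so don't assume that those are safe.

Measure transgene mRNA in every condition you blot. RT-qPCR on DNase-treated RNA works to reveal the loss, and blotting both lysate and medium shows whether a secreted protein has merely moved between them. Include vehicle-treated wells, count viable cells and inspect raw reference-gene Ct values at equal RNA input, because normalisation can hide a shared decline.

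If the mRNA or viability falls, first try a milder treatment, such as 1–10 µM for 2–8 hours. Look for a condition that accumulates polyubiquitin while preserving both, although such a window isn't guaranteed. Secreted SAA may be undetectable in the medium before 24 hours, so plan to rely on the lysate for short treatments. A more selective inhibitor, such as epoxomicin, is also worth trying with the same mRNA check.

The usual reading of an MG132 blot is still reasonable when the proteasome is inhibited, the cells are healthy and transgene mRNA is steady. When the mRNA falls along with the protein, the weaker band neither establishes nor excludes proteasomal degradation. In that case, do not judge degradation from band intensity, and measure turnover directly with a short chase.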